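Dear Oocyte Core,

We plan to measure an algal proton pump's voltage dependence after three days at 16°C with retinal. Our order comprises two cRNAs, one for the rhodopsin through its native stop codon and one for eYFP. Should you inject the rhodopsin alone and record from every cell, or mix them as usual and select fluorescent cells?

Dear colleagues,

A fluorescent marker in a functional assay makes us pause, since bulk attached to a protein can obstruct it. Fused directly to a rhodopsin's C terminus, eYFP or even a small epitope can abolish photocurrent. With a silent fusion, we would want both an untagged version and one with a targeting leader and the Kir2.1 trafficking signal ahead of the tag.

That interference needs the two to be joined. Yours are translated from separate messages, and the rhodopsin ends where it naturally does, so its C terminus carries nothing.

We will therefore mix them, which saves clamping badly injected cells. Expect about 30 ng of rhodopsin cRNA per oocyte, followed by recordings from fluorescent cells between −120 and +30 mV, with no additional constructs.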